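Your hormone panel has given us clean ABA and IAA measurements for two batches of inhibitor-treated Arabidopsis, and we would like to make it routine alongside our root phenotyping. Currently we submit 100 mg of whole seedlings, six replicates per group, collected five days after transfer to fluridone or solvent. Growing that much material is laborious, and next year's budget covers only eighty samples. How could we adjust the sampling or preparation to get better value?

I would drop to four biological replicates per group, test whether 25 to 50 mg is enough, and move some samples to an early root harvest for IAA. Four 25 mg samples need only a sixth of the tissue you grow now. That input is often workable for ABA and IAA by LC-MS/MS, but ABA in the fluridone group is likely to set the limit.

First, compare your lowest existing readings with the panel's quantification limits. Aim to stay at least threefold above them after scaling down, and ask whether the extract can be redissolved in a smaller volume. Check the variation in those batches too. Four replicates usually suffice for a large ABA drop, but a 20 to 30% shift in IAA may need six or more.

Spend twelve samples on a pilot, using two pools per treatment, each ground frozen and split into 25, 50 and 100 mg portions. Choose the smallest amount that agrees with 100 mg. That leaves eight experiments of eight samples, plus four spares. Reserve those for experiments where hormone levels would change your interpretation, and share solvent controls among treatments grown together. You can bank extra tissue at −80 °C and choose what to submit after seeing the root data.

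Harvest from the phenotyping plates straight after scanning if the timing matches, keeping day five for ABA comparability. Make each replicate from a separate plate or set of plates, ideally across two sowings. Collect at the same time of day, then blot, record the exact weight and freeze within a minute or two, since wilting raises ABA. Growing on nylon mesh speeds both transfer and harvest.

Stay with whole seedlings for routine confirmation that the inhibitor worked. To explain the root phenotype, collect roots alone 8 to 24 hours after transfer, because fluridone can cause an early, root-only IAA rise that whole seedlings at day five would miss. Roots take many more plants, so confirm the timing and input in one experiment first. That auxin appears to add laterals on pre-existing root, while later growth makes fewer. Mark the tips at transfer and compare counts above and below the mark with solvent controls on day three or four, since the effects can cancel in totals.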